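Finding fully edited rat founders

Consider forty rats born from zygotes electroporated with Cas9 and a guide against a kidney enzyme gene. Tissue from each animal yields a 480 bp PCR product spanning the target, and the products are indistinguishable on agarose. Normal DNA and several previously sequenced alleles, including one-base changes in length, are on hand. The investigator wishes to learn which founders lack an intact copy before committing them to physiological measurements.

Intact copies can be revealed by reamplifying with a 20-base protospacer primer ending at the PAM boundary and a partner 150–200 bp downstream. At the customary 1.5 mM MgCl₂, however, Taq can also copy small-indel alleles, concealing biallelic mutants.

Two variables must therefore be tested on the known alleles. The first is annealing temperature, which can suffice in ordinary mix over 16–30 cycles. Laboratories have had mixed success, making a local gradient essential. The second is magnesium. Titrate from 0.75 to 1.5 mM, using 0.05 mM steps at the low end, with dNTPs fixed at 200 µM and annealing near or above Tm. A narrow interval around 0.8–1.0 mM can exclude indels even after 40–45 cycles. Adopt the lowest concentration that amplifies normal DNA in triplicate while mutants remain blank, and use mixtures to check that about 1% wild type is detectable.

Test founders under standard and selective conditions beside normal controls. Those with an outer product but no selective band require sequencing, since in-frame alleles may function. Indels sparing the five bases before the PAM can escape detection.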